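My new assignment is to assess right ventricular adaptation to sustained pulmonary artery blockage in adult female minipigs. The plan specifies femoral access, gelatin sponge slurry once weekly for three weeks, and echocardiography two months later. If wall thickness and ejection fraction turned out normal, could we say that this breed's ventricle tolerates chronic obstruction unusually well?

The stimulus has to last for months, yet it is made of something absorbable. When a cause fades before its effect is measured, recovery looks just like tolerance.

Gelatin is resorbed over weeks, and slurry can also wash into small branches. I suspect these hearts would face little extra load by the final scan, so we could be praising the breed for withstanding nothing.

Young male pigs develop durable large-artery plugs from long silk alone, probably through tangling, without clot, beads or drugs. Their mean pulmonary pressure is around 50 mmHg four weeks after dosing ends. Adult female minipigs need their own pilot. I'll start from 15–30 size 0 strands per session, each 15 cm and flushed separately with saline, titrating against pressure and cardiac output. Weekly sessions will go left, right, left, avoiding the right cranial lobe. I'll require angiographic plugs and raised catheter pressure at follow-up before claiming anything about tolerance.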